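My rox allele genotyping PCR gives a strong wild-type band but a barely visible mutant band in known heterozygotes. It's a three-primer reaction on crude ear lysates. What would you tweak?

Your wild-type product is probably outcompeting the mutant one, so I would split the reaction into two separate primer pairs. Dilute the lysate 1:5 to 1:10 as well, since inhibitors hit the weaker product hardest.

If the mutant band is now strong, keep the reactions separate, or recombine them with about 0.1 µM wild-type primer and 0.4 µM each of the mutant and common primers.

If it stays faint, run a 55 to 65 °C annealing gradient with hot-start polymerase, 35 cycles and one minute per kb. Add 5% DMSO or 1 M betaine for GC-rich targets. Failing that, redesign for a 150 to 300 bp product, keeping primers off the palindromic rox site.

Include a known heterozygote and water each time, and repeat any recent wild-type calls, which could be missed carriers.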